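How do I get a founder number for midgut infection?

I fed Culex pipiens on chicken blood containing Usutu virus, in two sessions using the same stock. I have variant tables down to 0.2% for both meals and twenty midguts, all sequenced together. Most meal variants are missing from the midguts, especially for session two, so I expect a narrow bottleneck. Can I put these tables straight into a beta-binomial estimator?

Check that the missing variants were real first. The estimator reads every lost input variant as evidence for fewer founders, so false calls in the meal push the estimate down. Some bloodmeal batches carry excess rare G>U, probably from guanine oxidation in blood. Once copied into cDNA, these errors pass quality and strand filters.

At matched depth, count all twelve substitution types in each meal and midgut, in genome orientation, without merging G>U and C>A. For each X>Y, divide the Y bases at consensus X sites by the total depth at those sites. Then plot calls along the genome, colored by type.

If the spectra are comparable, fit your model. If scattered G>U is enriched only in a meal, use the other meal, provided it is unaffected, or sequence the stock. Failing that, exclude G>U within the affected frequency range from meals and midguts alike, flagging those calls as uncertain. Avoid a blanket 2% cutoff, which may erase most genuine input variants.

Finally, recalculate diversity and founder number with and without G>U, and see whether the sessions agree better. Evidence for this artifact is still thin, so filter only if your spectra show it.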